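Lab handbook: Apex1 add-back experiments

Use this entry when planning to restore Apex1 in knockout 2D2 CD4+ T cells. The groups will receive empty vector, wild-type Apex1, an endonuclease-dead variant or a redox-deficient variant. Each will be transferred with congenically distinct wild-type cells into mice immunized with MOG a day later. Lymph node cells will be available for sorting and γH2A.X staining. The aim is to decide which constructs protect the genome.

1. **Define rescue as fewer abasic sites.** Healthy proliferating cells stain strongly for γH2A.X, while knockouts in lymph nodes stain less despite their lesions. Picking the dimmest group could reward a failed construct.
2. **Transfer 2 million dye-labeled cells of each population.** The division dye and the wild-type partners allow matched comparisons within each host.
3. **Count lesions on day 4 after immunization.** Sort by genotype into 0, 1–2 and more than 2 divisions, then assay the DNA with an aldehyde-reactive probe. The sites accumulate in dividing knockouts, so undivided cells could dilute the difference.
4. **Stain for cleaved caspase-3 and annexin V.** These show whether the cells are dying.
5. **Check the γH2A.X direction on days 5 and 7.** Findings differ from lab to lab. Compare live empty-vector and wild-type cells overall, then at matched division and DNA content, with naive and activated wild-type controls.
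6. **Score the constructs.** Protection depends on endonuclease activity, so expect the endonuclease-dead variant to fail. Accept those that bring abasic sites toward wild-type levels and restore proliferation.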